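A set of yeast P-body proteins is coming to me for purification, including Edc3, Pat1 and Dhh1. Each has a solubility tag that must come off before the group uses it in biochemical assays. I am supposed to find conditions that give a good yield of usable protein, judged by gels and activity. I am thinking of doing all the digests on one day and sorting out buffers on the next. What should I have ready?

I need pH-adjusted arginine ready before I start cutting. All three proteins can condense even when dilute. Salt or glycerol would handle Dhh1, but Edc3 and Pat1 condensates resist both. That evidence is only screen-deep, so I will still include them. Arginine dissolves all three, and does it more readily at one hour than at 24, which rules out postponing the buffer work.

For each protein I will make a small digest and treat one-hour and day-old aliquots with buffer, NaCl, glycerol or several arginine concentrations. The required dose varies by protein, so each gets its own series, with pH and protein concentration held steady. RNA helps arginine work, so I will include it where the later assay permits.

Disappearing droplets won't be enough. After imaging, I will spin, run the supernatants on a gel and measure activity beside never-condensed protein containing the same additives.

I will accept salt or glycerol wherever it returns active protein, use the least arginine that succeeds elsewhere, and dissolve every batch the day it condenses.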